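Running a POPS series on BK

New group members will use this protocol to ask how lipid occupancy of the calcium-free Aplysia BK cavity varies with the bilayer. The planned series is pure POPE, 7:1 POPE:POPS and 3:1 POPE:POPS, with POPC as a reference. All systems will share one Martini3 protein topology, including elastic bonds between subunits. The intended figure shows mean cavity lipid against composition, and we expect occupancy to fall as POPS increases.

Each point on the figure comes from lipids entering a cavity that this model keeps full of water, although atomistically it usually dewets. While wet, it admits little lipid, and less from 3:1 POPE:POPS than from POPC. Without water it admits much more, and that contrast virtually vanishes. A single curve could therefore show a trend that belongs only to the hydrated pore.

1. Make wet and dry versions of all four systems, with other settings matched. Water exclusion is our best approximation to the dewetted state, and the pairing reveals whether each composition's effect depends on hydration. Keep pure POPE, since it separates adding POPS from replacing PC with PE.

2. Strip cavity water from the dry versions. Centre a sphere on a ring of pore-lining backbone beads and give water inside it the energy V = ½k(R − r)², where r is distance from the centre. The energy is zero outside. This prevents refilling.

3. Enter this in GROMACS as a spherical flat-bottomed restraint, setting the water reference coordinates to the centre. Start with a radius of −1.1 nm, as the negative sign makes it repel. Tune the size and k until the cavity alone stays empty of water.

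4. Apply backbone restraints to both versions, at 1000 kJ/mol/nm² while equilibrating and 1 kJ/mol/nm² afterwards. Inspect the alignment, since the sphere cannot track the protein.

5. Accumulate tens of microseconds for each of the eight conditions. Take errors from independent replicas, because neighbouring frames are correlated.

6. Record water, headgroups, tails and distinct lipids in a cylinder 1 nm in radius, running 2 nm toward the cytoplasm from the innermost filter residue. Scale beads by about four to check them against atomistic water molecules and lipid heavy atoms.

7. Interpret a flat dry series with care, as forced emptying may let any lipid in and hide a difference that natural drying would keep. Plot wet and dry curves side by side, and state the composition effect for each.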